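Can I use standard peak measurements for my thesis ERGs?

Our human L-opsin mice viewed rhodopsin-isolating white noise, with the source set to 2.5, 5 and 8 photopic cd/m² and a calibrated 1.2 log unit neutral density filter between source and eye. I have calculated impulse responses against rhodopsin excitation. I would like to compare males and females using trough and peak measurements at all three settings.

Yes, go ahead. The concern in these mice arises when about 2.5 to 10 cd/m² reaches the eye. Rhodopsin responses can then resemble reversed cone responses of almost full size, and need reporting apart from rod measurements.

Your filter transmits about one sixteenth, so the animals saw roughly 0.16 to 0.5 cd/m², where ordinary rod waveforms are expected. Measure N1 from baseline and P1 from N1, time both from zero lag, and keep every setting. Results vary between labs, so see that your cursors land near 32 and 60 ms.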